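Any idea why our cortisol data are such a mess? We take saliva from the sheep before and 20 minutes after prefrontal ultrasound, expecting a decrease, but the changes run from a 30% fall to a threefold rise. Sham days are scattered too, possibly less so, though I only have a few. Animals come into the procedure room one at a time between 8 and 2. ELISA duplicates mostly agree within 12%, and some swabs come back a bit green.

My best bet is that handling and isolation are swamping any ultrasound effect. Salivary cortisol peaks roughly 20 to 30 minutes after a stressor, just when you resample, and scattered shams fit that. In order of likelihood, I'd address these:

1. Sheep find being alone stressful. Keep a familiar companion in view, rehearse the whole procedure daily for a week or two, and allow 45 to 60 minutes to settle.
2. Baselines move with time of day, feeding and natural pulses. Give each animal a fixed slot and equal numbers of sham and active days in random order.
3. Green swabs suggest feed or cud, which can distort the assay even when duplicates agree. Withhold feed for 30 minutes, retake stained swabs and centrifuge before freezing.
4. Sonication can disturb even habituated sheep at intensities that cause no damage, possibly through scalp sensation. This might add scatter on active days. Compare active and sham video for head shaking or sudden movement. If an animal reacts, lower its intensity and retest briefly until it stays undisturbed.

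First, plot your existing concentrations against clock time and waiting time, marking the green samples. A threefold rise from near the detection limit may mean little. Then run a few sheep through without ultrasound, sampling in the home pen, on arrival and every 20 minutes. A rise after entry implicates handling and shows how long settling takes.

For the next experiment, take two baselines, sample at 20, 40 and 60 minutes, and analyse log concentrations. If settled levels are too low to fall, test whether ultrasound blunts the response to a brief, standardised isolation.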